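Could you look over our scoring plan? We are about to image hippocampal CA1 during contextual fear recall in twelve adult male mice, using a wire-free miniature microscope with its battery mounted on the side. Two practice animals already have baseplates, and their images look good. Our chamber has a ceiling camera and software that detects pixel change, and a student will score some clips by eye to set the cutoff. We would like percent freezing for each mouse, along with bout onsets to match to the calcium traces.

First find out whether freezing can be scored under that microscope. Even adult males may park a heavy device against the floor or wall, nose down or head tilted. Resting then looks like freezing to your student as well as the software, so their agreement proves little. Keeping those bouts inflates the score, and dropping them loses real freezing.

1. Weigh the scope, battery, baseplate, and cement together, and center the battery if possible.

2. Habituate your unshocked practice mice. Film each from the side for a full session, with and without the scope, and compare locomotion, immobility, and propping. Evidence is too thin to give a safe weight or promise that habituation helps.

3. If they prop, or immobility rises beyond daily variation, lighten the assembly or use a counterbalanced tethered scope, and film again.

4. Set your cutoff only once posture is normal. Report doubtful time separately and analyze it both ways.

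5. If doubtful bouts stay frequent, measure freezing in a separate, scope-free cohort under the same protocol. Analyze calcium by session, giving up bout alignment.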